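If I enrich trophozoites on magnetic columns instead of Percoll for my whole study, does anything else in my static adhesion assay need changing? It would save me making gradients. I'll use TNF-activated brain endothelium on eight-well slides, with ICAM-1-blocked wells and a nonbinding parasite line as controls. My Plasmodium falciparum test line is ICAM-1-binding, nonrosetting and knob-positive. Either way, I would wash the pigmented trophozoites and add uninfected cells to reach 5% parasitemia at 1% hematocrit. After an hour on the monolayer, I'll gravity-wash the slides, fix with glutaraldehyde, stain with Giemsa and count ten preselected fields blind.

Percoll picks out mature infected cells by their low density, while a magnet picks them out by their hemozoin, so I want to know whether "pigmented trophozoites" means the same population after each. The column will also retain schizonts and any pigmented gametocytes, and stage affects adhesion. But the usual Percoll fraction is likewise a mixture of mature forms, and in both cases its age is set mainly by when the culture is harvested. By the time a trophozoite has enough pigment to be captured, it should already be displaying PfEMP1.

Infected cells also differ in whether they carry knobs. That would concern me if the method being replaced were gelatin flotation, which favors knobby cells, but Percoll provides no such selection, so none is lost, and the test line is knob-positive anyway. Rosettes could behave differently in a column and a gradient, dragging uninfected cells along or needing disruption first. A nonrosetting line removes that difficulty.

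Then there is the suspension itself. Purity may differ between methods and from day to day, but adjusting to 5% parasitemia and 1% hematocrit gives each well the same load of infected cells regardless. Free hemozoin can come off a column, and it could in principle stimulate endothelium. Here, though, the cells are washed and diluted, contact lasts only an hour, and the monolayer is already activated with TNF. Loose pigment is also distinguishable from an infected erythrocyte on a Giemsa-stained slide. No beads or antibodies are needed for the capture, so nothing is left coating the surface that has to bind ICAM-1.

Any small remaining difference would matter most if some samples came from gradients and others from columns, and using one method for the whole study excludes that. General stickiness from handling would show up in the nonbinding line and the ICAM-1-blocked wells. The gravity wash, fixation and blind counting do not depend on how the cells were enriched.

I would switch to the magnetic columns and leave the rest of the assay as it is.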